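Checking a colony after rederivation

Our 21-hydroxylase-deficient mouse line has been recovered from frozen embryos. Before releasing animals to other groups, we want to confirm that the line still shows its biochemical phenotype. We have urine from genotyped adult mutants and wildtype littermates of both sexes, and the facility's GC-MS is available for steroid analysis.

1. Acquire full scans, because mice hydroxylate accumulated progesterone extensively and targets predicted from human metabolism can miss the product.
2. In both sexes, look for mutant-enriched tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16. Its methyloxime-trimethylsilyl derivative has calculated ions at m/z 683, 652 and 562.
3. Inspect the complete spectrum and retention index, since tetrahydrocortisol shares those ions.
4. Confirm enrichment against same-sex littermates, as evidence across lines is thin.
5. Reserve tetrahydrocorticosterone for supporting results in females, because even wildtype males lack detectable amounts.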